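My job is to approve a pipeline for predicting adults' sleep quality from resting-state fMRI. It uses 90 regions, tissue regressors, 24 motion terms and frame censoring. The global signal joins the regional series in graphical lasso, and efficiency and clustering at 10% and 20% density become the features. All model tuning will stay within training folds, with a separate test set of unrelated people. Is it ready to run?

Leakage is what most reviewers would ask about, but the test set is separate and takes no part in tuning.

I'm less comfortable with treating "included in the model" as "controlled for" when the model is regularized. A regularizer doesn't know which variable is there to soak up contamination. It can weaken that variable's coefficients like any others, whereas a separate least-squares step removes its fitted contribution in full.

The global signal is our intended sponge, and its edges may be getting suppressed, though that explanation is unproven. If poor sleepers move differently, the predictor could learn head motion. It would succeed on the test set too, since the same association would hold there, and we'd announce a neural marker of sleep.

So it isn't ready. In graphical lasso, an added global node leaves the relationships between metrics and motion as they were, while regression before fitting reduces them. Both our densities lie within the sensitive range of about 5–25%, above which few effects remain. The 24 terms don't cure this, and I can't count on censoring, which leaves motion dependence behind in full-correlation graphs. The evidence comes from young adults, so I'll verify it in our sample.

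I'll regress every regional series on the global signal, with an intercept, and build features from the residuals. I'll retain an unregressed version in case regression distorts real differences. In the training data, I'll correlate each feature with mean framewise displacement in both versions. Finally, I'll ask whether the features improve prediction beyond mean displacement and mean connectivity alone.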